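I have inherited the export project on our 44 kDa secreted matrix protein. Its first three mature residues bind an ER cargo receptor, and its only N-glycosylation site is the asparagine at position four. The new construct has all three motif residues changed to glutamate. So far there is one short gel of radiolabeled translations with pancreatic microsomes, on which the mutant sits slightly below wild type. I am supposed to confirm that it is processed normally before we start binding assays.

A band's position reflects several things at once. A glycan adds 2–3 kDa, a retained signal peptide adds about 0.11 kDa per residue, and charge can alter mobility too. I could blame the glutamates' charge, since the sequon is intact. However, acidic residues between the cleavage site and a sequon this close can prevent glycosylation while cleavage proceeds normally. Wild type can carry its glycan even though the receptor can bind next door during translation, so my mutant may be one glycan short.

I need three standards to decide. I will change the acceptor asparagine to glutamine in wild type, in the glutamate mutant, and in a construct whose cleavage is blocked.

I will translate all five and compare each with and without proteinase K. Only protected bands count, because untranslocated precursor comes down with membranes and can pass for glycoprotein. Everything goes on one long gel, run until the 17 or 26 kDa marker has left.

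If the mutant lines up with both the glycan-free standard and the double mutant, below wild type, it is cleaved but unglycosylated. If it sits above its double mutant, it has a glycan. If the double mutant and glycan-free standard disagree, the uncleaved standard will help me separate failed cleavage from a charge effect.

Then I will digest with Endo H. Wild type should fall to about the level of an unglycosylated mutant, which should stay put. If my mutant falls too, it was glycosylated. That could well happen, since the evidence for glycan loss is narrow and results vary among acidic mutants and among labs.

Should the glycan be missing, we have changed two things. I would confirm that the glycan-free standard still binds and is secreted, then compare it with the double mutant to isolate the motif's contribution.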